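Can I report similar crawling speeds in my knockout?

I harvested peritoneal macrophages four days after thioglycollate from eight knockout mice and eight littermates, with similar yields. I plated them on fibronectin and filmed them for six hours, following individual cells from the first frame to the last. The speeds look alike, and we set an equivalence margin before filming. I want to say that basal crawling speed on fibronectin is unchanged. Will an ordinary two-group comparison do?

Average the cell speeds within each mouse, then compare the two sets of eight averages. Cells from one animal are not independent replicates. Calculate a Welch confidence interval for the genotype difference, and report equivalent speed if the whole interval sits inside your margin. If it straddles a boundary, equivalence remains unsettled.

There is a reason to distrust some negative thioglycollate results. When the evidence for normal movement is the number of macrophages recovered after several days, reduced arrival might be offset by reduced departure, leaving an ordinary total. That sort of claim needs a four-hour LPS-versus-vehicle exit test and a transwell assay.

Your evidence, however, comes from following individual cells through the entire film. Each speed is a path length divided by elapsed time, so a slow cell registers as slow, with no opposing flow to conceal it. Thioglycollate merely supplied the cells. Go ahead with the comparison you proposed, and keep your sentence about basal speed on fibronectin as specific as it is now.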